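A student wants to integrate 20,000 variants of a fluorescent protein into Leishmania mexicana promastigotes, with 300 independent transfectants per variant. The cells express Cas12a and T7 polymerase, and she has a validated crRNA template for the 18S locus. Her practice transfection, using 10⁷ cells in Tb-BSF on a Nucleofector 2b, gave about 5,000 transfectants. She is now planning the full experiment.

Question 1: Why not simply repeat the practice run?

Answer: Six million transfectants would take 1,200 repeats.

Question 2: What should she change?

Answer: She should combine cutting with the Lonza Basic Parasite Nucleofector kit, which is roughly 20-fold more efficient. Each kit cuvette takes 10⁸ cells in kit reagent, with 10 µg each of donor and crRNA template, totaling 120 µL, pulsed once with X-001.

Question 3: How many cuvettes are needed?

Answer: She needs 20,000 × 300 ÷ (10⁸ × 0.01), or six, provided a limiting-dilution pilot confirms 1% efficiency.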